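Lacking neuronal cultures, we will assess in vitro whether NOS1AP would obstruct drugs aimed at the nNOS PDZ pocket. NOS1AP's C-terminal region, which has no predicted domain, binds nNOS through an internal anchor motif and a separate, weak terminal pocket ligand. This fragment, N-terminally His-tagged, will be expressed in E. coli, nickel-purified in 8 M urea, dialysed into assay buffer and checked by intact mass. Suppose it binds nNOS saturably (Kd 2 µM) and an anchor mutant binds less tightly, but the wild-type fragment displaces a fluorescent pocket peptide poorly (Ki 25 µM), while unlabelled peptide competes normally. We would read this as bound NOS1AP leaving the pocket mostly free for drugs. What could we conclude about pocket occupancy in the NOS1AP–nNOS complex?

The inference rests on the gap between binding and competition. With a Kd of 2 µM, 25 µM free fragment should occupy about 93% of nNOS under comparable conditions. If every complex had a firmly blocked pocket, Ki would be near 2 µM. Normal competition by unlabelled peptide shows that the assay can report blockade, so the gap needs explaining.

Inactive protein alone cannot explain it, because overestimating the active concentration would inflate both constants alike. Loss of the terminal ligand is plausible with an N-terminal tag, as is carbamylation in urea, but intact mass would reveal either at the necessary scale.

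Conformation is harder to dismiss. A fully disordered chain should recover from urea, but having no predicted domain does not establish complete disorder. Local structure could position the weak terminal ligand once the anchor binds, and dialysis could leave that structure unrecovered or the tail buried in soluble oligomers. Mass would be unchanged, and a short anchor could still give saturable, mutation-sensitive binding. The preparation would then pass every check while underreporting pocket engagement. This is only a risk, but it would produce exactly the supposed result.

Even for properly behaved protein, Ki does not translate directly into occupancy. A tethered ligand occupying the pocket slightly more than half the time could give similarly weak apparent competition. So could a mostly empty pocket that a second fragment molecule fills at high concentration. These differ in curve shape, since the first gives substantial displacement as the anchor site saturates and then levels off.

The data would therefore show that the urea-purified fragment binds without efficiently excluding the peptide, leaving occupancy in the native complex unresolved. Before drawing the drug conclusion, repeat both measurements with fragment purified without denaturant, and read displacement against anchor saturation across the full titration. A Ki approaching Kd would overturn the proposed reading, whereas little displacement at anchor saturation in both preparations would support a mostly accessible pocket in the fragment complex.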